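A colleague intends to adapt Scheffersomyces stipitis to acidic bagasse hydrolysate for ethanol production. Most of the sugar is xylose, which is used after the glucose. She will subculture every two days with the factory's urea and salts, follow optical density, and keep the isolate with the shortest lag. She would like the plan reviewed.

A quick start can coexist with untouched xylose. Engineered Saccharomyces evolved in sulfite liquor on urea and minerals shows this, probably because passages stall before reaching that sugar. Your yeast might too, so first compare residual xylose at transfer with urea and salts versus yeast extract, using the parent's strongest tolerated hydrolysate. Keep your recipe if it finishes the xylose as strength rises. Otherwise, add several lines with 10 g/L extract, transferred at an OD600 of about 20 or more. Screen with urea and salts, and keep the best xylose consumer under factory conditions.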